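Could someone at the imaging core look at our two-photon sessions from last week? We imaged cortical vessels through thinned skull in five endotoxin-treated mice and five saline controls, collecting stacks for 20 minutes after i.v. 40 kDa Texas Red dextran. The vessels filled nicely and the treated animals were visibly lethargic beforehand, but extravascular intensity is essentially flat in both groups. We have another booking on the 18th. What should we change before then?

I'd switch to a smaller tracer first. Going by your description, my best bet is that 40 kDa dextran is too large for the modest leak endotoxin produces. Good filling shows the injection worked, but lethargy doesn't establish that the barrier opened.

1. Use sodium fluorescein, with your existing red dextran to outline the lumen. It is cheap and sensitive, although controls will show some leakage. To size a confirmed leak, try 3 kDa Texas Red dextran, around 10 to 20 mg/kg i.v., with 70 kDa FITC dextran, but even 3 kDa may not cross.
2. Check the dose and timing. A single tolerated injection, or imaging within a few hours, often shows little, and larger doses risk deaths. For C57BL/6 mice, if your approval covers it, try 2 mg/kg i.p. one hour after lights-off on two consecutive days and image 24 hours after the second, which may mean moving your booking. Results vary between labs, so check it in the pilot below. Another option is 1 to 3 mg/kg at 0, 6 and 24 hours, imaging at about 28 hours. These mice need less anesthetic and careful warming.
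3. Inject through a tail vein catheter on the stage, because small tracers clear quickly. Take a baseline, then stacks every 30 to 60 seconds for ten minutes and every few minutes until 30 minutes.
4. Set the detector offset so that background sits above zero, and keep power and gain fixed. Settings chosen for bright vessels can hide faint leakage, so add a higher-gain stack if necessary.
5. Measure beside venules and capillaries 50 to 100 µm below the pia, avoiding the naturally leaky dura. Subtract baseline and normalize to the integrated, unsaturated vessel signal, since endotoxin slows renal clearance. Try this on last week's stacks too, as whole-field averages can hide focal leaks.

Before the 18th, test three treated mice and three controls for fluorescein uptake, comparing perfused cortex/plasma ratios on a plate reader. If they don't differ, work on the challenge before using more microscope time. On the day, finish one terminal session by laser-injuring a small vessel. A visible plume confirms that the setup detects extravasation.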